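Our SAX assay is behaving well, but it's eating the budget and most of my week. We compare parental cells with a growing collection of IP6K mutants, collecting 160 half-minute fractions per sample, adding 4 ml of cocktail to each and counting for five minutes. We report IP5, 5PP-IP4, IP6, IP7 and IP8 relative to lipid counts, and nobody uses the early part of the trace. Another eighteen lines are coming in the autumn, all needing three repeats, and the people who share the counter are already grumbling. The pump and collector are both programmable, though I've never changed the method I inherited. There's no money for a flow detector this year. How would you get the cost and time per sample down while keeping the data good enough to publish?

I'd stop collecting the early trace, keep fine fractions only where you need the resolution, and shorten the counts on the big peaks. Leave the gradient alone for now. As things stand, your 54 autumn samples would take 8,640 vials, about 35 liters of cocktail and 720 counter hours.

Use several old traces to set the windows, and save a copy of the inherited method. Send everything to radioactive waste until about three minutes before IP5. Keep half-minute fractions through IP5 and 5PP-IP4 to the start of IP6, because wider ones can bury that small peak in its neighbors. Integrate it separately from the minor IP5 isomer just ahead of it, which can rise with IP6K loss and mask a fall in 5PP-IP4. Then collect one-minute fractions until just past IP8, provided IP7 stays clear of the IP6 tail. Keep some baseline for background subtraction. Depending on your trace, that should leave about 60 to 80 vials.

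Check that the larger, salty fractions still form one clear phase with 4 ml of cocktail. If they need twice as much, you save only vials and counting time there.

Count IP5 and IP6 for one minute if that gives around 10,000 counts per peak, which is 1% counting error. Keep five minutes for 5PP-IP4, IP7, IP8 and blanks, or ten for very weak peaks. Many counters can do this automatically by stopping at a preset precision. Seventy vials averaging three minutes would take 3.5 hours instead of over 13. Keep the lipid normalization unchanged.

Before switching, sum adjacent fractions in your old data to simulate the scheme for free. Then split one parental and one low-IP7 extract between the old and new methods, and check that all five values agree within your usual replicate scatter. Use a complete IP6K null for the latter if you have one, since it also reveals any co-eluting material you would otherwise report as 5PP-IP4. Include a parental sample in each batch, and recheck the windows with each new buffer or column.

If HPLC time is still limiting, steepen only the early gradient and revalidate the separation. For screening many lines on IP6 and IP7 alone, titanium dioxide enrichment with PAGE is cheaper, but it won't replace SAX for your full panel.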